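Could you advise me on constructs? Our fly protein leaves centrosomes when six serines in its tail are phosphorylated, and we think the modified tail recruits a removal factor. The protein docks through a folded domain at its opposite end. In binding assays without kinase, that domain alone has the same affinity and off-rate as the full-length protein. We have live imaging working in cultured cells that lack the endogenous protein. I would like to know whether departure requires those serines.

Change all six serines to alanine and compare that construct with the wild type at matched expression, timing the loss of centrosomal fluorescence.

I would add partial mutants immediately if the serines might help with docking. Replacing them all could then loosen the protein enough for it to leave unphosphorylated, concealing a release defect. Your isolated domain binds just as well without any tail, so the tail has no grip to lose.

The single construct is therefore a sound first test. If it lingers, make subsets to find the responsible sites.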